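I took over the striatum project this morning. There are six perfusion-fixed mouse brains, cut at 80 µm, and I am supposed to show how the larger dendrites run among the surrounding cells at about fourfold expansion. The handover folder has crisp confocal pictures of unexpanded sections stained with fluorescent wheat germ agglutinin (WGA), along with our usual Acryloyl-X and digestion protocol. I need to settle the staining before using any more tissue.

I should start with biotinylated WGA, copy its pattern onto acrylamide-modified streptavidin, and develop that with a biotin-coupled dye. The crisp pictures only prove that the lectin binds. Staying in the gel is another matter, since Acryloyl-X needs amines and WGA is short of lysines. Our success with antibodies cannot reassure me either.

My first attempt will use mild permeabilization and 10 µg/mL lectin overnight. After a thorough wash, I will give it 15 µg/mL streptavidin for another night and wash again. That has to happen before I cast the gel, so the streptavidin becomes part of the network. I must keep free biotin out of the buffers. Then come anchoring, gelation, digestion and protease removal, followed by 1 µM dye overnight, washing and expansion.

Those amounts are unvalidated, and not every lab sees the same outcome. I will carry a fluorescent-WGA section and a lectin-free section through as checks, and choose exposures from the finished gels. I will also look through the full depth and cut thinner if the middle is faint.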